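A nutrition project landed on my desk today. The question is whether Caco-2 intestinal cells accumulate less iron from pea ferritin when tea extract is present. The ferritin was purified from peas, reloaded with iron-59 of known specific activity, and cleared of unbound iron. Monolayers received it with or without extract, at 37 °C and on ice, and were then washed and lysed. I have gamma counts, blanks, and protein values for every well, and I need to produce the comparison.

My first thought is whether the signal fairly represents the iron. With GFP-tagged ferritin it may not. A handful of tags stands in for thousands of atoms, and a bulky addition to the shell might impede binding, so cells can look empty while apparently being supplied. In that situation I would starve cells of iron and see whether untagged ferritin restored them.

Here, though, the label is iron-59 in the core. Counts scale with the iron itself, however many atoms each cage holds, and nothing has been attached to the protein surface. Both reasons for distrusting a low reading are absent, so there is no call for a rescue experiment.

I will do the ordinary calculation. For each well I will subtract the blank, correct for decay and counting efficiency, divide by specific activity, and normalize to protein. Subtracting the matching ice value will allow approximately for surface binding. Then I will compare extract with no extract across independent cultures and report picomoles of iron per milligram of protein, with a confidence interval. Lower values with tea will mean less iron accumulated.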